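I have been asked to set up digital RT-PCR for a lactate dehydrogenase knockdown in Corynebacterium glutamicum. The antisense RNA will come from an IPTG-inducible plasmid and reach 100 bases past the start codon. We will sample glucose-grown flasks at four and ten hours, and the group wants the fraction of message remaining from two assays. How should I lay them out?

My instinct is to put both far from the antisense, so as not to count it. But then each uses a distant piece as a proxy for the intact molecule. If the proxy is bad, their agreement will only show that I made the same mistake twice.

That reminds me of networks trained to identify dye mixtures from added-up pure signals. They can pass tests assembled in the same way and still misread real mixtures, probably because the fine spectral features they use don't transfer.

My equivalent of the real mixture is the paired site itself. Digital counting would score a leftover tail as a whole message, overstating what remains, and we might rebuild a plasmid that works. In staphylococci, signal can collapse where antisense binds and persist downstream, perhaps following cleavage. Results elsewhere are mixed, so for our organism I can only suspect it and compare positions.

The primary assay will therefore have its forward primer at +10 to +30 and its reverse at +160 to +200, beyond anything in the antisense insert. I will check that chromosome-free plasmid gives only background. The second will cover +250 to +370. At each time I will report both fractions, taking the boundary-spanning one as the measure of knockdown at the target.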